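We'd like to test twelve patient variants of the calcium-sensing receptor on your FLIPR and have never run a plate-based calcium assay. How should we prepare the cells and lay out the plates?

Use transiently transfected HEK293 cells and run a full calcium concentration-response curve for each variant, with wildtype on every plate. Start with a pilot plate of wildtype and empty vector to settle cell density and dispensing.

- Transfect in six-well plates 48 hours ahead, using equal amounts of DNA. The next day, reseed about 50,000 cells per well into poly-D-lysine coated, black, clear-bottom 96-well plates, aiming for a nearly confluent monolayer.
- Load with 2 µM Fluo-4 AM and 0.02% Pluronic for 45 to 60 minutes at 37 °C, wash gently and rest for 20 minutes. A no-wash kit is better if cells lift, provided you control its calcium.
- Use HEPES-buffered saline with about 0.5 mM each of calcium and magnesium, because both activate this receptor and standard buffers can desensitize it. Omit phosphate and bicarbonate, which precipitate at high calcium.
- Run eight concentrations down each column, such as 0.5, 1, 2, 3, 4, 5, 7.5 and 15 mM final. The curve is steep, with a wildtype EC50 usually near 3 mM, so close spacing matters.
- Give two columns each to wildtype, empty vector and four variants. Three plates then cover all twelve. Repeat with at least three independent transfections, rotating positions to spread edge effects.
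- Prepare a matching source plate for adding 25 µL to 100 µL, allowing for the calcium already present. Read 15 seconds of baseline and about two minutes after addition, dispensing slowly. A final ionomycin addition checks loading.

Fit the peak change over baseline, and report EC50 and maximum relative to wildtype on the same plate. Empty vector matters because high calcium can produce a signal by itself. For suspected activating variants, load at 0.1 to 0.2 mM calcium, alongside wildtype, and shift the range down.

Keep spare cells from each transfection for a surface ELISA, so you can tell whether a weak response reflects poor trafficking or poor signaling.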